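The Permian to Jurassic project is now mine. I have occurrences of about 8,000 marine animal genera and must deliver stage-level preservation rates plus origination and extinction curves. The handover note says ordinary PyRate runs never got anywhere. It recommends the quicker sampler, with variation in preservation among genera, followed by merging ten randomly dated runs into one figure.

What catches my eye is the pairing of the quicker sampler with variation among genera. That means Gibbs plus -mG, which can leave every replicate apparently converged on its own, very different, preservation curve. Merging them would make a sampling failure look like uncertain dates.

I am taking -mG out. I expect the two samplers then to be virtually interchangeable, and will test Gibbs against Metropolis-Hastings on one manageable clade. That only validates the computation, so I must still flag that genus differences are ignored.

I will add Carboniferous and Cretaceous records as buffers and draw one age per collection for each replicate. After -PPmodeltest, I will set stage-boundary shifts and -pP 1.5 0. Runs start at 10 million iterations with 10% burn-in and continue until no effective sample size is 200 or below.

Next I overlay the ten preservation curves. Any large split calls for independent chains on identical ages, to distinguish dating from mixing. Once satisfied, I will send -ginput means to LiteRate for an initial 200 million iterations, check convergence, and pool after burn-in.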